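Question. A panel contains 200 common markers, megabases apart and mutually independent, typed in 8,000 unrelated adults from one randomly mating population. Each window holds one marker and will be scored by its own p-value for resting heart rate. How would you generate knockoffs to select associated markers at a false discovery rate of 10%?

Model answer. Scoring candidates singly against artificial counterparts can mislead when a null candidate picks up signal from a correlated one and its counterpart picks up less. That is probably how hidden Markov model knockoffs come to exceed their target in dense sequence scored by marginal p-values.

The process requires correlation between candidates, and these markers are independent. None can acquire another's signal, and there are no correlations for the generator to underreproduce. A valid knockoff need only be an independent draw with the marker's genotype frequencies, which a hidden Markov model can supply.

Use the standard hidden Markov generator, score real and knockoff markers identically, and apply the usual filter at 0.1.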